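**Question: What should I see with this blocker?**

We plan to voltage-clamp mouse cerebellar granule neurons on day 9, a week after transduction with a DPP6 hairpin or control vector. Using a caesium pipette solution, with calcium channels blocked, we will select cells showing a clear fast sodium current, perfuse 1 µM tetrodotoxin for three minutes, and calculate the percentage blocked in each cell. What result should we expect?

**Best answer**

Young cultures and a single readout might suggest an effect being judged before it has appeared. That does happen with resting conductance: these neurons are electrically unsettled at days 8–10, and DPP6 knockdown changes it much more at days 14–18.

For a deadline to mislead, however, something between treatment and readout must be slow. Your measurement has no such step. The sodium current is already present in each selected cell, and the blocker plugs those channels directly, about as fast as the bath exchanges. Nothing needs to mature or be depleted.

Expect essentially complete block in both groups. Go ahead on day 9, take a stable baseline, and express the loss of peak current as a percentage of that baseline.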